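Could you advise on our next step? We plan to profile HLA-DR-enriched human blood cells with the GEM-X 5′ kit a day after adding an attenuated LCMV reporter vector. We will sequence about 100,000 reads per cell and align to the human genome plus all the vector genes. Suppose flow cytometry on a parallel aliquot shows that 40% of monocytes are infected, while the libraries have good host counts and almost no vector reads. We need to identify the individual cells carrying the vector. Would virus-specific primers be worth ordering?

Yes, in that case they would. People lose time on such primers when they order them simply because arenavirus RNA has no poly(A) tail. The supplied oligo-dT primer normally detects it in about a third of monocytes at this time point, given one infectious unit per cell.

Your reason would be much stronger. Flow cytometry would have established infection independently, your reference already includes the vector, and your depth is well above the recommended 30,000 reads per cell. That disposes of the easy fixes.

Design reverse transcription primers against the vector transcripts and add them alongside oligo-dT, which you still need for host genes. Split one exposed culture between the supplemented and standard reactions, include a mock, and keep another aliquot for flow. Compare the positive fractions in each cell type, and examine empty droplets and lymphocytes from the exposed sample so that free RNA is not mistaken for better sensitivity.

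The primers might recover more positive cells, though a gain is not guaranteed. With that mismatch between flow and sequencing, go ahead and order them.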